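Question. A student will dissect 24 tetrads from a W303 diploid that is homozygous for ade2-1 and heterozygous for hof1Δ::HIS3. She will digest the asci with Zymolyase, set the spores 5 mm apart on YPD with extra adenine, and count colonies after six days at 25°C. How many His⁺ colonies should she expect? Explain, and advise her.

Model answer. Adenine shortage is the obvious concern with an ade2 strain, but her plates are supplemented against it. The less visible assumption is that a cool incubator is enough to protect a temperature-sensitive mutant, whatever it is fed. The limits of growth belong to the strain and its medium together, so a temperature cannot be called permissive until the medium has been specified.

Here the His⁺ spores are the vulnerable ones, and their medium is YPD. Segregation supplies 48 of them, but she should expect none to form a colony, because this deletion in W303 is reported to be inviable on YPD at 25°C, even with added adenine. She would get at most two colonies per tetrad, all His⁻, and no mutant to study.

Most such spores do grow at 25°C on synthetic glucose medium, an observation that remains unexplained. She should pour plates containing, per litre, 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements. Histidine must stay in, so that the wild-type sisters grow as controls. She should dissect straight onto these at 25°C, expect the mutants to be the smaller colonies, and maintain them on synthetic medium at that temperature afterwards.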